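Small, diffuse groups replace large bacterial clumps in squid when a symbiont rich in the messenger c-di-GMP carries a fluorescent sensor for it, possibly because the reporter is heavily expressed. The sensor works in culture, giving little warning.

Likewise, probes for the lipid PI3P tie it up and scatter the cell's central recycling compartment, although the cargo transferrin still leaves normally. Each tool passes one test while disturbing something that the test doesn't cover.

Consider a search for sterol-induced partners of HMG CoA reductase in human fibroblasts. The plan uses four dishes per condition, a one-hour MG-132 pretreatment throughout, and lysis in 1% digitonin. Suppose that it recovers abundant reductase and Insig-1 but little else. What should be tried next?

Every dish receives a helper compound while alive, so any change it provokes is built into the whole comparison. MG-132 corresponds to the sensors, and Insig-1 recovery to normal transferrin release: a success that vouches only for itself. Limited evidence shows that the inhibitor preserves reductase and boosts bound Insig-1 while lessening bound UBIAD1, by an unproven mechanism. The short list may therefore omit real partners.

Unlike a sensor, the inhibitor supplies no signal and can simply be dropped. Deplete sterols for 16 hours, then give vehicle or 1 µg/ml 25-hydroxycholesterol for just 45 minutes, adding dishes if bait runs low. Confirm that sterol increases both Insig-1 and UBIAD1 relative to precipitated reductase. Reject no missing candidate until it has been tested in parallel with and without inhibitor.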